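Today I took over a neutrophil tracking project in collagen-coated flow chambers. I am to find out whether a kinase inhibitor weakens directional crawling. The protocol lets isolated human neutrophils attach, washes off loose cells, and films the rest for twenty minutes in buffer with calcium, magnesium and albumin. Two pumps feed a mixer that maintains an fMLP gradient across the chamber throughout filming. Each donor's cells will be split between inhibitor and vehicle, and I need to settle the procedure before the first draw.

Directional tracks arise when cells read a cue that persists while they move, so I should check what supplies mine. When the source is a growing thrombus, replacing blood with buffer or stopping flow slows neutrophils and removes their upstream preference, probably because the attractant plume fades. That kind of experiment has to be filmed in flowing whole blood.

My attractant is fMLP, delivered by pumps for the entire movie. Nothing in this chamber depends on a platelet supply, and washing removes no source of guidance. I'll follow the protocol and image in buffer.

1. I'll verify with a fluorescent tracer of similar size that the gradient stays steady for twenty minutes.
2. I'll pretreat each donor's cells with inhibitor or vehicle, matching solvent concentration and incubation time, and alternate which runs first.
3. After attachment, I'll gently wash away loose cells and start the gradient at 37 °C, keeping the assigned treatment in both inlet streams.
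4. I'll take a frame every fifteen seconds, using the same flow rate for both treatments.
5. I'll also run uniform fMLP at that rate to see how stimulated cells move without a gradient.
6. I'll track crawling cells and exclude rolling or detached ones by the same rules everywhere, noting how many are lost.
7. For each track, I'll calculate speed as path length divided by time, and chemotactic index as displacement up the gradient divided by path length.
8. I'll average by donor and compare inhibitor with vehicle as paired observations.

Vehicle-treated cells should head toward higher fMLP, while the uniform control should show no consistent sideways preference. If those checks hold, I can read a lower index with the inhibitor as weaker directional migration. I'll report speed alongside it, since moving and steering can change separately.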